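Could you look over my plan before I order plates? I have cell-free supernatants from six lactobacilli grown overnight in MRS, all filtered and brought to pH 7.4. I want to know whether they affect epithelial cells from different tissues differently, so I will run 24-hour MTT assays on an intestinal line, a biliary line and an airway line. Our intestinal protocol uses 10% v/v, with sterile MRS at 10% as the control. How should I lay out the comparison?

Find out how much broth each line tolerates before fixing a dose. MRS alone can halve the MTT signal of airway BEAS-2B cells at around 3% in a day, whereas biliary H69 cells need about ten times more. At 10%, your airway control could be so damaged that dividing by it gives an unreliable ratio. Evidence covers few lines, so measure yours.

1. Mix 80 µL of uninoculated, pH-matched MRS with 1,920 µL of medium to make 4%. Serially transfer 1 mL into 1 mL of medium down to 0.0625%. Add doses towards 40% for tolerant lines.
2. Expose each line using your intended medium, seeding density and duration.
3. Calculate viability as 100 × (treated − blank)/(untreated − blank). Each line's ceiling is the highest broth dose leaving about 90%, and it may be under 1%.
4. Dilute the supernatants identically. Within that ceiling, divide supernatant viability by matched broth viability, and plot both against untreated cells.
5. Compare tissues only at doses all three lines tolerate, keeping 10% merely as a reference point.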